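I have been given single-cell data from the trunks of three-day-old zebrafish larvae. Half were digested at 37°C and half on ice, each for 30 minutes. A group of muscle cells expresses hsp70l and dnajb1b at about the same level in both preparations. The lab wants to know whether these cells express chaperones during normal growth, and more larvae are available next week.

Agreement cannot settle this. Cold slows transcription, but cells can still induce heat shock genes and a cold-specific set, so I must call the origin unresolved. Evidence on cold digestion is limited, so I will test ours.

I will digest with 10 mM 4-thiouridine for 30 minutes in darkness, alkylate with iodoacetamide, and calculate each gene's T-to-C conversions per T sequenced. An unlabeled digest gives the background. Intact larvae, labeled equally long and homogenized, reveal normal turnover. Labeling well above both controls indicates induction by our procedure, although unlabeled molecules may also be new.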